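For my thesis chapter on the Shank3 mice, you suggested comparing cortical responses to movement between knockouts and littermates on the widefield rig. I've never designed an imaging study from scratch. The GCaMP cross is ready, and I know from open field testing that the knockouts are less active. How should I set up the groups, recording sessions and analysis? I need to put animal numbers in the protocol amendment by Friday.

I'd request 60 mice for imaging: 22 knockouts, 22 wild-type littermates, four for a pilot and 12 GFP-only controls, six per genotype as a starting estimate. Allowing 20% loss leaves 17 GCaMP mice per genotype, which gives 80% power to detect a difference of one standard deviation at a two-sided alpha of 0.05. That effect size is an assumption, so state it as one. Detecting 0.8 standard deviations would take 26 usable mice per group. List breeding numbers separately, because heterozygous pairs with one hemizygous GCaMP parent yield only one GCaMP-positive knockout in eight pups.

Balance sexes, match ages at around three to five months, and draw from many litters. Run both genotypes in every batch, blinded and at the same time of day. After skull clearing and headplate surgery, allow a week of recovery and five to seven days of habituation. Then record four 30-minute sessions on separate days, alternating blue and violet light at 30 frames per second or more for hemodynamic correction, with synchronized encoder and body video.

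Through cleared skull, blood changes at walking onset can produce a fast rise and slow decline that may survive violet correction and could differ by genotype. Match the GFP controls for expression pattern, surgery and processing, and check early whether their corrected traces are flat. List a glass window as an option, since it can reduce the fast artifact, though the slow one remains.

Your main confound is that knockouts move less, so different cortical responses could simply reflect slower or shorter bouts. Aim for at least 30 walking onsets per mouse, each following three seconds of stillness, and allow up to two extra sessions for anyone falling short. Include two knockouts in the pilot to check that this is realistic. If they barely walk, a motorized treadmill at fixed speeds is the fallback, so put it in the amendment now. Score grooming separately, since Shank3 knockouts often overgroom and the encoder will count that as rest.

Choose one primary outcome beforehand, such as mean ΔF/F in motor cortex during the first second of walking, relative to a baseline two to one seconds before onset. Fit a mixed model with genotype, speed, bout duration and sex as fixed effects, and mouse and litter as random effects, so that bouts aren't counted as independent animals. Confirm the result in speed-matched bouts, check that it clearly exceeds any genotype difference in the GFP mice, and treat whole-cortex maps as secondary.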